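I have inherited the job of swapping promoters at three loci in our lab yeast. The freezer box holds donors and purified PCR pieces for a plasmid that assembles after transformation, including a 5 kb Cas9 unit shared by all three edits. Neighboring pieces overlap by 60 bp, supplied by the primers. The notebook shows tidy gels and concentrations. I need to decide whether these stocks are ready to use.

All three edits depend on that long unit, and nothing recorded tells me whether its ends are complete. It could be missing an entire overlap and be just 1% shorter. I would still get colonies, since yeast can close up a plasmid that omits Cas9.

So I will first try amplifying a dilution of each stock with 20-mers placed at the very edges of its overlaps. I must avoid the long primers in the box, which would write the overlaps back on. I also need a template-free tube and a finished plasmid, if anyone has one.

If the finished plasmid gives a product and a stock does not, I will go back to that stock's original template, switch to PrimeSTAR GXL and test the new batch. Usable overlaps are worth some fidelity, and I can sequence whatever we save.

Each transformation then gets about 50 fmol per plasmid piece and 500–1000 ng of donor. Truncation is an inference with little evidence behind it, so I will let the proportion of edited colonies at each locus judge the fix.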